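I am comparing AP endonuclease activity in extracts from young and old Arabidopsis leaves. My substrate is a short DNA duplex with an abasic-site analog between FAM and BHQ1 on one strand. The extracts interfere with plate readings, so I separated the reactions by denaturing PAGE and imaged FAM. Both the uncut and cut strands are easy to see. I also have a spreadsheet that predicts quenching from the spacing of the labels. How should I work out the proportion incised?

Set the spreadsheet aside and measure relative brightness on the gel. BHQ1 can stop doing most of its job during denaturing PAGE, so an uncut strand may give over half the signal of a cut one. A distance calculation misses this change. It would inflate your estimate of remaining substrate and could make both extracts look far less active than they are. The quencher is probably chemically altered, although evidence for that explanation is limited and your DNA needs its own calibration.

1. Digest some substrate to completion with purified AP endonuclease, confirming that the upper band disappears.
2. Load this beside an equimolar uncut standard, your reactions, and no-extract and inactivated-extract controls.
3. Image the unstained gel and subtract background.
4. Calculate f as the cut standard's intensity divided by the uncut standard's.
5. Convert each reaction's cut signal P and uncut signal S to the proportion incised, P/(P + f × S).

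Finally, check that P + f × S is steady across equal loads. If it drops with increasing incision, either f is too high or labeled material is being lost.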